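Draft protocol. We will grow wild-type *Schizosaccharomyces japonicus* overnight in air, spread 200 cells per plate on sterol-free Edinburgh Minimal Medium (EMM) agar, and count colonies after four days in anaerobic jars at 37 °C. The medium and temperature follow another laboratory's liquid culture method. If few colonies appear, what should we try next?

Comments. Adding ergosterol is the obvious thought, but this species substitutes hopanoids for sterols and needs none added.

The weaker point is that the method has been borrowed from a different setup. Recipes travel without all the circumstances that made them work, so success may not follow them. Here, bare plates could be blamed on the strain when another medium would support it.

This yeast can grow anaerobically at roughly aerobic rates in liquid EMM at 37 °C, but laboratories get mixed results, for unknown reasons. Trouble on agar is only a suspicion, so check it:

1. Preculture anaerobically in oxygen-purged EMM and, separately, yeast extract with supplements (YES), to dilute lipids made in air.
2. Plate each on its own medium, with and without oxygen, at 37 °C.
3. Include *S. pombe*, whose sustained anaerobic growth would suggest a leak.
4. If only anaerobic EMM fails to support *S. japonicus*, count your colonies on YES.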